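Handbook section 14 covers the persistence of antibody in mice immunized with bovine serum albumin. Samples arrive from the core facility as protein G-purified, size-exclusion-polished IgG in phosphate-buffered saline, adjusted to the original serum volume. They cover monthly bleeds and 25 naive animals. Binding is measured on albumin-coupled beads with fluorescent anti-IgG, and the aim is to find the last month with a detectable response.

1. Confirm the sample type. Complement in whole serum can mask weak bead signals, which may warrant 56°C for 30 minutes, although reports conflict and paired aliquots should be checked first. Purification has removed complement here, so proceed without heating.
2. Assay all months and naive preparations at one dilution, so readings are comparable.
3. Include antigen-free beads and a dilution series to check background and range.
4. Set the cutoff at the naive mean plus three standard deviations to allow for background variation.
5. Report the last positive month, and label later samples as not detected.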